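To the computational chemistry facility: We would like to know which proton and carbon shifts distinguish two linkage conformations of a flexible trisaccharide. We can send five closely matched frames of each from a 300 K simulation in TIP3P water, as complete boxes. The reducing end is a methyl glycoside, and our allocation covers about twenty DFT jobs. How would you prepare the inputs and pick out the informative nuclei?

Your frames differ in two ways: in the conformation that you care about, and in surroundings that rearrange far faster than the measurement can follow. An experiment averages those surroundings. A calculation on a handful of frames inherits their chance positions, and while a steady bias drops out of a comparison, this variation stays in.

For your sugar, each frame has its own pattern of waters on the hydroxyls. Carrying those into DFT could widen both distributions and make distinct linkage geometries look spectroscopically alike. In disordered peptides, an explicit shell can erase most of the discrimination at this sample size. Reports are mixed even there, so for a sugar it is a suspicion that we should test.

We suggest continuum solvent alone for the main calculation, accepting poorer absolute shifts for hydrogen-bonded protons. Relax each sugar with PM7 inside its frozen first shell, remove the waters, and calculate GIAO shieldings in COSMO (ε = 78.4). Flag nuclei whose means differ by more than 3.29 pooled standard deviations. Include every nucleus, as atom type does not reliably identify the good ones in peptides. Empirical predictors can match or beat DFT there too, so try a carbohydrate predictor if you have one that responds to conformation.

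Spend the other ten jobs on the same frames with waters within 4 Å retained. If the suspicion is right, the spread within each conformation should grow and fewer nuclei should pass, in which case work from the continuum list.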